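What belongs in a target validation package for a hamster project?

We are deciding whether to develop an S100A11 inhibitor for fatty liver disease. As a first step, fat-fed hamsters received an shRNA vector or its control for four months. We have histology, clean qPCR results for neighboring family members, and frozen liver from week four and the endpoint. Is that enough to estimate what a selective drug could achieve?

Best answer: Run westerns for S100A10 and S100A11 on livers from both collections before making that estimate. Use antibodies that distinguish the hamster paralogs, and aim for about eight animals per group. Calculate each animal's band-to-loading ratio, divide by the control average, and set it beside that liver's mRNA result.

In mice, lasting S100A11 suppression can remove some S100A10 protein without any warning from qPCR or brief cell culture. Losing S100A10 reduces fibrosis but favors tumors in fatty liver. Your vector could therefore overstate a selective drug's antifibrotic value and understate its tumor protection. Support for this coupling is slim, so let your blots decide whether it applies to hamsters.

If S100A10 has fallen, include a group with comparable knockdown of S100A10 alone. Results for steatosis point both ways across labs, and you need the direction under your diet. Test attribution with S100A10 restoration and an independent shRNA, since the effects cannot simply be subtracted. Until then, describe any benefit as belonging to the vector treatment.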